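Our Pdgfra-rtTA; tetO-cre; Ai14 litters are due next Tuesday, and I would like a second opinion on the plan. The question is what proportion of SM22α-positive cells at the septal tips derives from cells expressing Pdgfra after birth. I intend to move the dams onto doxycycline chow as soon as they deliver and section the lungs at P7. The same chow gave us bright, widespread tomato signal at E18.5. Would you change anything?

Yes, I would add one intraperitoneal injection of doxycycline per pup at P0, at 100 mg/kg. For a 1.3 g newborn, draw 13 µL of a 10 mg/mL solution. Continue with 625 mg/kg maternal chow to P7.

Your embryos were supplied through the placenta. These pups would depend on milk, which is presumed to deliver too little, so true descendants at the septal tips could stay dark and lower your proportion. Only a qualitative account supports the gain, so verify tomato coverage of PDGFRα-positive cells before attributing dark cells to another source.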